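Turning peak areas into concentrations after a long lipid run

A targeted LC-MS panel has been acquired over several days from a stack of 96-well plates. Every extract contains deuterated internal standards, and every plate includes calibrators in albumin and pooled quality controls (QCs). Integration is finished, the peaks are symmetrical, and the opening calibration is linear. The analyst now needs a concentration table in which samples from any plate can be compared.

Likely trouble: Applying the opening curve throughout assumes that the analyte/internal-standard area ratio holds steady for days. It can drift even with the lipid's own co-eluting deuterated analogue, particularly for sphingolipids. If the slope climbs by a fifth, later results read about a fifth high. Merging all the curves preserves that trend.

Remedy: Quantify each sample and QC against the acceptable curve closest in injection time on the same instrument. Fit each series separately as R = a + bC, weighted 1/C, where R is area ratio and C is concentration. For discovery work, accept curves with r² above 0.99 and at least six standards within 25% of nominal. Then calculate C = (R − a)/b.

Verification: Plot slopes and QC concentrations against time for each lipid class, and compare QC coefficients of variation before and after recalculation. Aim for 25% or less, with no trend or steps between curves. The cause and usual direction of this drift are unsettled, so let your own plots determine whether a class is stable enough for pooling.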